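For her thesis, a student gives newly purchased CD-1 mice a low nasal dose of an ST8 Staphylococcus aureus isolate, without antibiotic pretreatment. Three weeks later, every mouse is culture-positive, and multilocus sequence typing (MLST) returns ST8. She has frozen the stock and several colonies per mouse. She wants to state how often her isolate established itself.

**Has she shown complete success?** No. Commercial mice can already carry ST8 strains, which MLST cannot distinguish from hers. Residents may block the inoculum, so complete failure could look identical.

**How can she find out?** She should compare spa types of the saved colonies and stock. Mismatches indicate another strain. Without baseline cultures, matches need genome comparison or a validated strain-specific marker. Only mice with confirmed inoculum count.

**What should change next time?** She should culture noses and feces from every shipment before dosing, save isolates, and exclude or separate carrier cages.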